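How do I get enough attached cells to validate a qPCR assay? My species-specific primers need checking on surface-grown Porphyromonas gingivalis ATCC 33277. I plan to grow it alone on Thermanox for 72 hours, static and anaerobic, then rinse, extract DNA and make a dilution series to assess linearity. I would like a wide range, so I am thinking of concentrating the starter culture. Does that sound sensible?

Dilute it instead, to a final A600 of 0.01. Loading more of this strain onto bare Thermanox can give you less biofilm or none at all, leaving little template after the rinse. From 0.01, in pre-reduced brain heart infusion plus hemin and menadione, you get a readily stained film by day three, even changing three-quarters of the medium daily.

The upper limit isn't established, so if a concentrated start disappoints, compare it with 0.01 by blank-subtracted crystal violet before going higher. Grow your validation material from the light inoculum.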